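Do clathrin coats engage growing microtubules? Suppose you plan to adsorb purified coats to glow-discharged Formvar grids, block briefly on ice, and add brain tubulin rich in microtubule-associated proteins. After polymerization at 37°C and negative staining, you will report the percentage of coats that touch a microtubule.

A contact appears either because a coat holds a microtubule or because the film holds one beside it. Microtubules growing at 37°C stick to hydrophilized Formvar without any coats, even after a short cold block, so your percentage needs a background estimate.

1. Adsorb coats to some grids and coat-sized latex beads to others. Treat both sets identically.
2. On ice, apply 10% goat serum for 10 minutes, then 5% bovine serum albumin for 3 minutes, both in 20 mM Tris-buffered saline, pH 7.5.
3. Rinse in cold tubulin buffer and apply 10% goat serum for 15 minutes at 37°C. Both serum steps need protease inhibitors at 1:100. This lowers sticking only partly, and whether warmth does more than extra time on ice is unknown.
4. Add tubulin and polymerize. Image tubulin alone too, so you can exclude any coat-like particles it brings.
5. For coats and beads separately, divide the number touching microtubules by the number counted.

Beads give an approximate baseline because their surface differs. Report engagement only if the coat fraction is clearly higher.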